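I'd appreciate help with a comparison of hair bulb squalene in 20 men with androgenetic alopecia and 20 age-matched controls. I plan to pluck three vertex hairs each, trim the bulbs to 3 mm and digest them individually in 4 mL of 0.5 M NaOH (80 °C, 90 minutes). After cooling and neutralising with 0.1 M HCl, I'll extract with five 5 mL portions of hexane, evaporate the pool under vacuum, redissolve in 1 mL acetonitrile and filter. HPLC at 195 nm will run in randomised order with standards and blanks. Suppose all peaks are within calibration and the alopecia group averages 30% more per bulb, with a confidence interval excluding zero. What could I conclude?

Hot alkali breaks down the bulb and hydrolyses its fats, while squalene, a hydrocarbon with no ester bonds, stays largely intact. It is practically insoluble in water and partitions very strongly into hexane.

Neutralisation brings your aqueous phase to about 24 mL, so it is reasonable to ask whether 5 mL portions of hexane could leave much behind. With proper mixing, they should not. Even if each pass removed only half of what remained, five would recover about 97%, and squalene should extract better than that. One bulb also supplies too little fatty material to hold much in an emulsion. To create a 30% difference, recovery would have to be nearly a quarter lower in the controls, and there is no reason to expect that from identically treated digests. A shared proportional loss would leave the ratio unchanged.

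You could conclude that plucked vertex bulbs from the men with alopecia carry more squalene than those from age-matched controls, by an estimated 30%, with your confidence interval giving the plausible range. Calculate that interval from each man's mean of three hairs, so that there are 20 independent values per group. The blanks, in-range peaks and randomised order support reading this as a real difference between the samples. Report it as squalene per bulb and as an association with alopecia, since this comparison does not establish whether the increase precedes or follows hair loss.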